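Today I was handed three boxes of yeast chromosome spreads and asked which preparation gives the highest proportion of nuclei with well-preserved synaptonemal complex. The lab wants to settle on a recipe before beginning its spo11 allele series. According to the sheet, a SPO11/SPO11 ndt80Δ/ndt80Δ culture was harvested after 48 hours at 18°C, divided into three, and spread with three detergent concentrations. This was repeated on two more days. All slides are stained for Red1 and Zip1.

A rushed count would mistake bright Zip1 aggregates for synapsis and might favor a recipe that preserves polycomplexes while damaging chromosomes. I need firm scoring rules before opening the boxes.

Does the long arrest matter? It would if I were ranking weak spo11 alleles. Extended prophase lets some of them synapse extensively, probably through continued break formation, while others gain little. For that job I would want NDT80 cells collected at peak prophase. But this strain has normal Spo11, and each day's three preparations came from one harvest. There are no alleles to be rescued unequally. Arrest has simply supplied plenty of pachytene nuclei, so I can do an ordinary side-by-side comparison.

First, I will have someone code the slides, and I will use the same microscope settings throughout.

Second, I will scan along a fixed path and select at least 100 nuclei per preparation by Red1 alone. Choosing by Zip1 would draw me toward the best-looking examples. I will also note nuclei too torn or compact to read, since those count against a recipe.

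Third, I will classify the Zip1 pattern. No line or a single line counts as no complex, two or more count as partial, and lines across the whole nucleus count as full.

Fourth, I will work out (partial + full) / Red1-positive nuclei for every preparation, followed by full / (partial + full). Because the starting cells were shared, consistent differences should reflect how well each recipe preserves and displays the structure.

Fifth, I will compare the recipes within each day and see whether the same one wins on all three days. If the gaps are no larger than the scatter, I will call it a tie.

I can make the recommendation from these slides, with no new strains or cultures.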